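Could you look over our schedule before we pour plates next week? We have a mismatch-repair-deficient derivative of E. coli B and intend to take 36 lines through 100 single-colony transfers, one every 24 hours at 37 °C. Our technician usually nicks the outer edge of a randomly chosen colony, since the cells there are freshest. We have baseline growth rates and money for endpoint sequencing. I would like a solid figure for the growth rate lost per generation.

Cells from different parts of one colony have lived under different pressures, so choosing a part is an act of selection. Repeated edge sampling gives faster lines and would make your loss look too small. Repeated center sampling gives slower lines that withstand stress better. The genetic basis is unknown, as is the magnitude in your strain.

Before launch, have your technician practice removing intact colonies, and work out a dilution that gives well-spaced growth.

The essential change is in the daily routine. Draw a cross on each plate before inoculation. After 24 hours, take the isolated colony closest to it, from middle to outermost fringe, into 1 mL of sterile phosphate-buffered saline. Vortex until uniform, dilute, and plate immediately.

Every few weeks, count the viable cells in a colony, N. Divide your final growth rate loss by 100 × log₂N to get the loss per generation.

At the end, count mutations by sequencing. Even with mixing, competition within colonies may inflate beneficial mutations by around a fifth to a third, although that depends on the model and could be higher.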